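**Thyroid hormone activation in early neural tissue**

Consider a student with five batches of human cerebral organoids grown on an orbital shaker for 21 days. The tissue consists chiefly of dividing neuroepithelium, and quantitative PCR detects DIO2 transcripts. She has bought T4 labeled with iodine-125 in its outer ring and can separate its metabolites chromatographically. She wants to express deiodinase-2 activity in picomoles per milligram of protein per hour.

A radioactive T3 peak arises when the enzyme removes the unlabeled outer-ring iodine from the tracer. To register in culture medium, that T3 must also survive and escape the cells. Young organoids can therefore appear falsely negative. Intracellular binding and destruction by deiodinase-3 are both possible causes, but neither is established.

The student should use sonicates, supplemented with unlabeled T3 to compete for deiodinase-3. She disrupts chilled tissue in 0.1 M phosphate, 1 mM EDTA, and 0.25 M sucrose, removes a portion for protein determination, and adds dithiothreitol to 20 mM. A reasonable first reaction holds 80 µg protein, 100,000 cpm freshly purified tracer, 1.5 nM T4, and 10 nM T3 in 200 µL. After 1–3 hours at 37°C, she extracts the whole mixture with two volumes of cold methanol and separates the products. Formation should be linear, consuming under 20% of the T4.

The rate is 2 × (sample T3 fraction − tissue-free T3 fraction) × pmol T4 ÷ (mg protein × hours). Doubling accounts for label released as iodide. This value describes capacity rather than production in living tissue.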